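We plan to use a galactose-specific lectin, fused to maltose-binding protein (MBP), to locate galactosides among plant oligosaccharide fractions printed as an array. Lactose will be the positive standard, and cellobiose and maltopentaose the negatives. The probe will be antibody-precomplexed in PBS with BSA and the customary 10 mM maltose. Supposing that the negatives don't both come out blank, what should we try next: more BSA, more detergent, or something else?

Consider first that one of your negatives is a real ligand for another part of the probe, and that only a weaker, dissolved ligand stands in its way. Such a block can leak even at an enormous excess, because the printed partner binds more tightly and probably holds clustered probe at several points. The residue is specific binding, so treatments for general stickiness are poorly aimed at it.

If maltopentaose lights up while cellobiose stays dark, suspect MBP. Any plant fraction containing starch fragments could then be scored as containing galactosides. Harsher washing might cost you weak true positives while leaving that confusion in place.

I would change the competing sugar, and do so from the outset. Maltose at 10 mM is about 10,000 times its Kd, but can leave MBP attached to maltotriose and longer maltodextrins. Free maltotriose has about sixfold higher affinity and removes those signals while galactoside binding remains detectable. Use 10 mM for a 15-minute preincubation and for binding, then 1 mM in each wash. These amounts haven't been optimised, so check them with equimolar MBP alone, detected identically, with and without maltotriose. If maltopentaose still shows in the blocked control, increase the maltotriose in the washes or apply less probe.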